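High lead recovery on beads bearing a designed DNA sequence is easily misread as proof that the sequence works. In dilute buffer, control DNA retains lead too, because backbone and support offer many indiscriminate sites. Loading and washing in magnesium chloride suppresses much of this.

RNA recovered from bead-held vesicles is just as easily taken for cargo inside them. Some is stuck to the beads and resists cleanup, so the beads are coated with carrier RNA beforehand. In both methods a solid contributes signal, and the conditions chosen early decide how much.

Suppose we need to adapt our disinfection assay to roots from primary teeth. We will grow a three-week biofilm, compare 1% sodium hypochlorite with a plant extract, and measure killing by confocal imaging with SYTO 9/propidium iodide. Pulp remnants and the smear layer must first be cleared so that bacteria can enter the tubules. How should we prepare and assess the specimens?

This assay also bathes a large surface in molecules that it might retain. Dentin takes the place of the beads, and dye that of the lead or RNA. Red dye held by the tissue would be reported as dead bacteria. No blocking step is established for dentin, however, so we avoid creating the background where possible.

Hypochlorite, particularly combined with EDTA, can make uninfected root dentin stain red in a gradient resembling killing, probably by leaving a porous matrix that holds dye. Suspect this in primary teeth too, where red/total could unfairly favour hypochlorite over the extract.

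1. Instrument with saline, omitting hypochlorite throughout preparation.
2. Pilot the briefest treatment with sonically activated 17% EDTA that opens the tubules, and rinse with ultrapure water.
3. Include untreated infected and uninfected roots, plus uninfected roots given each full treatment.
4. Image matching depths and root levels with identical settings.
5. Score bacteria inside tubules, excluding rings and diffuse colour. If uninfected roots still show appreciable "killing", report fluorescence as confounded and use culture.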